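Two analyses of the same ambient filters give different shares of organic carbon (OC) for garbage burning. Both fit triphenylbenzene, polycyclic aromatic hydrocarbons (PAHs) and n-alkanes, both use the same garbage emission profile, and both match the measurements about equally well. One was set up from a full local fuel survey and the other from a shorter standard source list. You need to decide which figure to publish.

First check whether the shorter list lacks natural gas or LPG. These fuels can carry a large share of the PAHs in only a percent or two of the OC. When they are missing, the solver makes up the PAHs using sources that bring much more carbon along. Garbage can grow by around half, coal may also rise, and unapportioned OC falls. Triphenylbenzene is just one of several weighted species and does not lock the answer.

To confirm the cause, toggle the gas profile while keeping the species, uncertainties and other profiles fixed. Compare every source contribution. Then examine calculated versus measured triphenylbenzene, since an excess suggests garbage is covering for another emitter. The modified pseudo-inverse normalized matrix will show whether shared PAHs and alkanes are steering it.

If gas is burned locally, publish the run containing it and give the sensitivity range. Neither fuller carbon closure nor a slightly better R² proves accuracy. Omission is defensible where gas is unused or supplies little of each fitted marker. The typical shift is not well established, so quote your own.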